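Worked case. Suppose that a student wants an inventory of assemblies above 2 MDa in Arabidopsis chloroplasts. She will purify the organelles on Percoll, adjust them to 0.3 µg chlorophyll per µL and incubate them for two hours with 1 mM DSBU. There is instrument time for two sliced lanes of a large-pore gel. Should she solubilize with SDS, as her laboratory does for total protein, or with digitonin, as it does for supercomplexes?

Begin with the state of the sample when the detergent arrives: it has already been covalently reinforced. Gentle extraction normally sacrifices some yield to spare weak contacts. Reinforcement changes both sides of that bargain, since linked partners need less protection, while densely packed material may become much harder to disperse.

In this case the reinforcement is DSBU, which probably joins neighbouring thylakoid proteins into a continuous mesh. Whatever the explanation, the treated chloroplasts largely resist digitonin. The student would catalogue the small fraction that escaped and underestimate the organelle's large assemblies.

How strong a detergent is needed cannot be deduced. The limited experience available is that dodecyl maltoside recovers little above 2 MDa, Triton X-100 somewhat more, and SDS the most. She should choose SDS, leaving the cross-links to hold each assembly together, and report her masses as apparent.

She mixes the suspension with an equal volume of 2% SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA. After 20 minutes at room temperature and two minutes at 20,000 × g, she loads the equivalent of 20 µg chlorophyll, giving the second lane to an SDS control without DSBU. Because SDS supplies the charge, she adds no Coomassie to the sample and replaces the dye in the cathode buffer with 0.1% SDS.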